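Something can be present, even sturdy, and still fail a more demanding requirement.

Red blood cells stripped of cholesterol can regain the full amount when it is supplied again. Yet the cholesterol patches at their rims stay missing, for unknown reasons, and they still squeeze poorly through filters.

Likewise, a small protein designed to bind a target can withstand heating yet barely bind, possibly because its helices are misaligned. In both cases, the reassuring measurement is blind to arrangement.

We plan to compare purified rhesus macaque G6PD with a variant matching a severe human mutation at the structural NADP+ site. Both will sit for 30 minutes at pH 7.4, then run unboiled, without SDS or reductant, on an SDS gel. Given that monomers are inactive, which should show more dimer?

Dimer survival also reports persistence without testing performance, so it could flatter a faulty protein.

| Case | Reassuring sign | Real requirement |
|---|---|---|
| Red cell | Cholesterol content | Deformability |
| Designed protein | Heat resistance | Binding |
| G6PD | Surviving dimer | Catalysis |

The analogy cannot say which lane wins, but human G6PD suggests the variant. Human wild type dissociates to about 70% monomer, whereas impaired structural NADP+ binding can leave a persistent, dysfunctional dimer, probably slowed by distortion. Reports are mixed, and for macaques this remains a suspicion.

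To check, quantify each band near 116 kDa separately, dividing by total monomer plus dimer, in three independent runs. Assay both proteins, and read extra slow dimer as a defect if activity is correspondingly low.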